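Gaussian process fitting is meant to draw a smooth free energy curve through noisy simulation results. If its noise is held at sampling error alone, it accounts for other discrepancies by adding false wiggles. Longer simulations don't cure this. In general, a wrongly fixed parameter displaces the free ones, and should be estimated alongside them.

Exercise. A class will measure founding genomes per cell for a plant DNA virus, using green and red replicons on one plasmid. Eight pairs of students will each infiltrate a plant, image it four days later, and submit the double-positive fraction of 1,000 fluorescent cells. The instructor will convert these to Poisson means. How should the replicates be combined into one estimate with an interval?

Solution. They need more information first. The conversion holds the colour share at one half, much as the modeller held the noise, so founder number is displaced. Unequal shares yield fewer double-positives, making the estimates too low, and averaging eight of them preserves that bias.

Equal delivery does not guarantee equal founding: a linked colour can supply merely 13–32% of founders. Each pair must submit green-only (G), red-only (R) and double-positive (B) counts, from which the mean is ln(1 + B/R) + ln(1 + B/G). For example, counts of 100, 500 and 400 give 0.59 green plus 1.61 red, or 2.2, whereas the fraction alone gives 1.7. If plants give similar totals, fit one common mean by maximum likelihood, allowing each plant its own share. Obtain the interval by resampling whole plants.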